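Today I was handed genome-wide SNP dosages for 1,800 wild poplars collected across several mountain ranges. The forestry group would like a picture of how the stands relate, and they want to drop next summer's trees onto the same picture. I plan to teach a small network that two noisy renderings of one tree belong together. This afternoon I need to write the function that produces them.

Related trees differ by single alleles at many sites, with no flag marking where. My noise should look like that. Mere masking leaves visible dosages exact, perhaps inviting memorization, and risks severalfold more misplaced newcomers however much I hide.

So flipping comes first. Per rendering, I'll draw a uniform probability up to 0.99, unrealistic as that is, and shift sites at that rate: homozygotes to heterozygotes, heterozygotes to either homozygote evenly. Masking is an extra afterward. I lack evidence for poplars, so I'll check reserved trees against a mask-only run.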